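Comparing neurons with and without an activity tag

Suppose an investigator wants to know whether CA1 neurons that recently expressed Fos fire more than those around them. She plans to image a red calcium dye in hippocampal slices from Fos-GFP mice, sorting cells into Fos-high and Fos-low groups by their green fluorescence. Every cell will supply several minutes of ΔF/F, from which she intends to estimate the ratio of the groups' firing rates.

The same number of spikes produces a smaller peak ΔF/F in Fos-high cells than in Fos-low cells. This holds after induction in room-temperature CA1 slices from young mice of one reporter line, pipette-loaded with 100 μM Cal-590 dextran. Whether it extends to adults, living animals or genetically encoded indicators is unsettled. Reduced calcium entry and higher baseline fluorescence are possible explanations, but neither is demonstrated.

A single scale can therefore miss Fos-high spikes. Adding cells does not remove the error, and the groups' similar decay times do not rule it out. The investigator must measure what a spike is worth in each group.

1. Match the main experiment's preparation, temperature, indicator, optics and time after induction.
2. Patch and image neighbouring cells of both groups in several animals.
3. Deliver 4-ms current pulses at 50 Hz to trigger 1, 3, 5, 7 and 9 spikes.
4. Compare peak and integrated ΔF/F per recorded spike, along with the fraction of spikes the analysis recovers at realistic noise. This reveals a bias without identifying its cause.
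5. If the groups agree with narrow confidence intervals, retain one scale for those conditions and that time point only.
6. If they differ, calculate g = Fos-high integrated signal per spike ÷ Fos-low integrated signal per spike.
7. Estimate the firing ratio as R/g, where R is the experiment's high-to-low ratio of integrated ΔF/F per second.
8. Carry the uncertainty across animals into the estimate, and quote a range if g changes with spike count.

The rescaling is a sensible first attempt, though not an established correction. It needs roughly linear responses and a g that still applies during the experiment, which may fail for recordings made before induction.

When calibration is impractical, count spikes electrically. When that is also impossible, report the fluorescence and make no claim about firing, even if the two signals are equal.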